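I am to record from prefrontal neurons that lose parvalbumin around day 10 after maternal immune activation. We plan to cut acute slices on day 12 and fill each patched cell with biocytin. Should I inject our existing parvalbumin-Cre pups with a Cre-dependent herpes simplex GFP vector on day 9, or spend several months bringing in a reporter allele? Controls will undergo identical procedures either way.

The obvious objection is that surgery could alter physiology, but the controls would share that burden.

What holds my attention is that I must find cells by an identity that the treatment takes away. Stressed cells often drop their usual markers while remaining present and detectable by other means. Sensory neurons overloaded with a viral reporter can lose their Nissl counterstain, possibly through disturbed protein synthesis, yet they are plain to see in the reporter channel.

Parvalbumin is the unreliable counterstain in my case. If I equate losing it with becoming unreachable, I may breed mice needlessly. If I then reject recordings from parvalbumin-negative cells, I will keep the least affected neurons and underestimate the change.

The deciding fact is particular to this system. Neurons that recently lost detectable marker transcript and protein can still contain Cre, so a promptly injected, fast virus can label them. The evidence is thin, and the duration unknown. I favour the virus, but will first stain treated and control tissue for Cre and parvalbumin on day 9. If the marker-negative share rises while Cre counts hold, I will inject, patch green cells and classify them afterwards. If Cre has already gone, I will inject earlier or turn to the reporter.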